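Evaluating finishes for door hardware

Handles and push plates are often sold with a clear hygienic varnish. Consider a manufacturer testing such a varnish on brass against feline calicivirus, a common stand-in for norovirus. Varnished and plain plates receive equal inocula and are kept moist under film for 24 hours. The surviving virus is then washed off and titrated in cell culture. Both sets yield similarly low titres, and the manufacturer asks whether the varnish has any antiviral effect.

Equal titres may mean that both surfaces are active. Copper alloys inactivate many viruses, so plain brass cannot be assumed to be a neutral reference.

The remedy is to incubate at least three sterile plastic dishes alongside the plates, treating them identically, and to harvest additional plain plates at time zero. Let U₀, P, U and C be the mean log₁₀ titres per cm² for time zero, plastic, brass and varnish. Then U₀ − P measures natural decay, P − U the effect of brass, and U − C the conventional reduction. The non-standard difference P − C describes the finished article, including any exposed metal. An article can be active and still perform worse than bare brass.

When U lies far below P, seek an exposure in which the substrate is inactive. Dry 75 µL on 2.5 cm squares and on plastic in a safety cabinet, for about three hours, and titrate the recovered virus. Attribute U − C to the varnish only if U remains near P. Brass may stay active even then, in which case all four differences should be reported with that limitation.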